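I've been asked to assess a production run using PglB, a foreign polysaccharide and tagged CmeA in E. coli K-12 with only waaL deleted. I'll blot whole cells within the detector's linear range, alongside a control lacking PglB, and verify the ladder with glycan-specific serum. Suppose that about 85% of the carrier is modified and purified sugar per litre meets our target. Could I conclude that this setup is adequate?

The usual objection is that saturation flatters the ladder, but I'll be working within the linear range.

What catches my attention is the reliance on a familiar strain as an empty background. Old stocks retain machinery that can obstruct whatever is added. K-12 still has O-antigen genes, and with PglL and Klebsiella O2 they can leave most carrier unmodified, making good constructs look poor. That is when deleting wbbH through wbbL is worth trying.

For those genes to be a serious obstacle here, however, conversion or yield would have to be low. On this supposition both are good, and both come from my own host, enzyme, glycan and carrier. Some systems do work well with the block in place.

So yes, I could call it adequate. I'd keep the waaL-only host and size the columns from the measured yield.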